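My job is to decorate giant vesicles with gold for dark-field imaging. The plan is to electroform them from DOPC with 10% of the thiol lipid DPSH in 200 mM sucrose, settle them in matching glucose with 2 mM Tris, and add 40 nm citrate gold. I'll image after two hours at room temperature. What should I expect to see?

Everything rests on a charged particle arriving at a charged wall through a nearly ion-free liquid. The sugar screens nothing. If wall and particle share a sign, they push apart at distances far greater than a bond length, and the strength of the possible bond hardly matters.

My particles are negative from citrate, and my membrane should be negative from the phosphate on DPSH. So I expect bright specks wandering past mostly bare vesicles, which I could easily blame on bad thiol. This is an extrapolation from small liposomes and 12 nm gold, so I should test it.

In that smaller system, thiols don't suffice to attach citrate gold, and making the vesicles positive first solves the problem. I'll extrude a little of my lipid mixture and measure its zeta potential in the imaging medium. If it's negative, I'll try DOPC, cationic DOTAP and DPSH at 65:25:10 by mass, verify the reversal, and image both formulations side by side. The positive vesicles should collect specks along their rims. I'll also need DOTAP vesicles without thiol before I call that attachment covalent.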